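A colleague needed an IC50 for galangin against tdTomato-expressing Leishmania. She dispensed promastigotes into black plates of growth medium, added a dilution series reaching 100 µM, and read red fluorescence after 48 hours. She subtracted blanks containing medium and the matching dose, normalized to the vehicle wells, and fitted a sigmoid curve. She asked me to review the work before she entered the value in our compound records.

Her approach is sound. Galangin and related flavonol aglycones cause trouble in macrophage cultures, where compound apparently retained by host cells adds red background that can survive washing and blank subtraction. Those IC50s must come from counts of stained amastigotes. Her wells, however, hold free promastigotes, with no macrophages to retain anything. Fluorescence is usable for galangin in that format, and her matched blanks cover compound in the medium. She should enter the fitted value as planned, labeled as the 48-hour promastigote IC50.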